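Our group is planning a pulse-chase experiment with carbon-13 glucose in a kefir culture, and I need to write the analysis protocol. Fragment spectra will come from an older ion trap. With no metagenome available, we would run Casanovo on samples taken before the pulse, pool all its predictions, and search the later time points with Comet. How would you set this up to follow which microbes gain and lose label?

Begin with a database of predictions scoring above 0.99, and check that choice on a few replicates before processing the time course.

Pooling everything risks crediting label to the wrong sequences. With MS-GF+ and a mock community containing carbon-13-labeled E. coli, low cutoffs admit same-mass variants that displace reference peptides from their spectra. In that setting, 0.99 nets around a tenth more labeled reference matches than 0.95. It has not been shown to be best for kefir, ion trap spectra or Comet, and poorer spectra could leave too few predictions above it.

Build two databases from your pre-pulse samples, one above 0.99 and one above 0.95. Search the same labeled replicates against each at a 1% spectrum-level false discovery rate. Count the labeled peptides that match known proteins in at least two samples.

Run both searches in full. Merely checking which loose-search hits survive the higher cutoff misses every spectrum that would be reassigned. If strict filtering loses more peptides than it gains, relax it. Otherwise, process all time points at 0.99.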